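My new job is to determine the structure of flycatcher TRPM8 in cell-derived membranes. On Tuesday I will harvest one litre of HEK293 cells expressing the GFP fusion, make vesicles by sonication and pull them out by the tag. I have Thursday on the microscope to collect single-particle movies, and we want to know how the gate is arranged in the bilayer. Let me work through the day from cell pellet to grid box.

The decision that matters most is to run size exclusion before freezing. These vesicles give poor signal-to-noise straight from affinity capture, so freezing the eluate could waste both the culture and Thursday. The column greatly improves contrast and sample distribution.

Here is my order of work, with everything kept cold.

1. I will clear and filter the sonicate, then collect the Q-Sepharose flowthrough.
2. I will capture vesicles on anti-GFP resin with 0.5 mM fluorinated fos-choline 8, wash, and elute with protease.
3. I will concentrate the eluate to 0.5 ml in a 100 kDa regenerated-cellulose centrifugal filter.
4. I will spin it at 10,000g for 2 minutes at 4 °C.
5. I will inject the supernatant onto a Superose 6 Increase 10/300 equilibrated in elution buffer.
6. I will pool the void peak, typically at 8.5–9 ml. The included peak would be my choice only for detergent-solubilized protein.
7. I will concentrate the pool to about 30 µl in a 0.5 ml, 100 kDa filter, hold it on ice and make grids immediately.

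Why does this work? The improvement is clear, but its cause is not settled. Perhaps the column removes leftover proteins, protease and small fragments that raise the background. Or perhaps the spin, column and reconcentration remove aggregates and large vesicles, or change the vesicle concentration, giving thinner ice and better spreading. I would follow the same steps under either explanation.

If I ever want to omit the column, I will split one spun eluate equally, run half, match the final volumes and freeze at least two grids of each identically. Contrast, distribution and two-dimensional classes at matched defocus would show whether I need it, without revealing the mechanism.

Should the images be clear with only a mobile domain unresolved, I will use classification or stabilize one state, since the column cannot remove conformational heterogeneity. For Tuesday, I am booking the Superose 6 and the plunge freezer back to back.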